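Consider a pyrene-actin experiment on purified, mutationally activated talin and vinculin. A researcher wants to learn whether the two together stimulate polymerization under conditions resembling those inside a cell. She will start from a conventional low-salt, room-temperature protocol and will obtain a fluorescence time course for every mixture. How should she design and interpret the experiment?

The usual approach is to raise the KCl and leave everything else alone, which can make an active pair appear inactive.

**1. Why can't a salt series settle the matter?**

It describes salt tolerance at only one temperature and pH. At 20 °C and pH 7.8, nucleation by these mutants is strong in 25 mM KCl and has disappeared by 75 mM. Nevertheless, they strongly stimulate polymerization in 100 mM KCl once the reaction is at 37 °C and pH 7.0. Salt might screen electrostatic contacts or act on actin itself, and the reason for the recovery is unknown. The design below works without settling that.

**2. What should she run?**

The essential reaction combines all three cell-like settings. She can use 100 mM KCl, 5 mM Tris, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT at 37 °C. Because warming lowers the pH of Tris, she should bring it to 7.0 at that temperature. She also needs an activity control in 25 mM KCl at 20 °C and pH 7.8.

In both conditions, she measures the maximum rate for actin alone, actin with each protein and actin with the pair. Each condition needs its own baseline, as unaided actin polymerizes faster in the cell-like one.

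**3. What may she conclude?**

Two negatives send her back to the preparation and its activation. Wild-type vinculin and autoinhibited talin fail even in low salt, and talin without an exposed vinculin-binding site is much weaker. Both of vinculin's head-tail contacts must be disrupted.

A warm positive demonstrates stimulated polymerization. Calling it nucleation requires TIRF filament counts, because elongation or fragmentation could also raise the signal. Capping of barbed ends persists in 100 mM KCl and needs its own measurement. A claim about cells requires a repeat with profilin, which greatly weakens stimulation without eliminating it.

If only the control is positive, she reports activity detected only in low salt. If the warm reaction is positive, she adopts that condition.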